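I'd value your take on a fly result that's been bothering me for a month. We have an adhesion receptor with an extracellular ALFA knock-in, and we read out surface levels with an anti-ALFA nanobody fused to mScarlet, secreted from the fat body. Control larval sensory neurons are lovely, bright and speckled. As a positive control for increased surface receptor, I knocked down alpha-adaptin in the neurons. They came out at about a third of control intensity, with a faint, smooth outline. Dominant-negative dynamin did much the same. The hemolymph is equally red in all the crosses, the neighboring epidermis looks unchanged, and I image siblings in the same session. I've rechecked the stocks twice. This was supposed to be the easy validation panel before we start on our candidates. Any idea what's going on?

My best bet is that your positive control worked, and that the reporter mostly measures uptake. With nanobody continuously available, receptors carry it into endosomes, where acid-tolerant mScarlet accumulates. Those are your speckles. Block endocytosis and you lose that store, leaving a faint, smooth outline even if surface receptor has risen.

1. Test this by staining the surface directly. Fillet larvae lacking the secreted reporter, which would occupy the tag, and apply labeled anti-ALFA nanobody at about 20 to 50 nM for 30 minutes in ice-cold saline. Wash, fix and image without detergent, alongside an untagged control. I'd expect the knockdowns to match or exceed controls. Compare dendrites, since glia wrap the somata.
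2. Check whether the control speckles overlap with Rab7 or Lamp1, which would confirm internal accumulation.
3. If surface staining also falls, stain permeabilized fillets for total receptor, since chronic endocytic blockade can disturb delivery or neuronal health. An acute block with shibire-ts, around 30 minutes at 32°C before cold staining, largely avoids that.

The quickest first look is in your existing images: compare membrane intensity between speckles. For the candidates, use cold staining as the surface measurement and keep the secreted reporter as an uptake readout, because dim neurons could have either less receptor or slower internalization.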